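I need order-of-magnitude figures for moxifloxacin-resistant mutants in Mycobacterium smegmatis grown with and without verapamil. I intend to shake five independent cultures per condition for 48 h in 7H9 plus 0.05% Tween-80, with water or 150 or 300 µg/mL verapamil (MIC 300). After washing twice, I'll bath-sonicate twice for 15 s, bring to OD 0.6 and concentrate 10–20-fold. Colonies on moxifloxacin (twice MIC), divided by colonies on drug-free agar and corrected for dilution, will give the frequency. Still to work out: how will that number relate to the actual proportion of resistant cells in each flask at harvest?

The ratio should track the proportion of resistant cells among the viable cells in each flask, probably to within a few-fold, which is enough for order-of-magnitude figures.

Bringing the suspension to OD 0.6 and concentrating it changes the numbers of resistant and susceptible cells together, so the dilution correction removes that step. Cells killed by verapamil may contribute to the OD, but they appear in neither colony count.

Clumping is the main way the ratio could mislead in mycobacteria. A clump containing one resistant cell gives one colony on either agar, which inflates the frequency by roughly the average number of viable cells per clump. A tenfold error would need about ten cells per colony-forming unit. Growth in Tween followed by sonication should leave mostly single cells and small groups, so the error should be well below that.

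Two washes should dilute free verapamil by roughly a thousandfold or more, leaving too little to sensitise cells on the moxifloxacin plates. The 300 µg/mL cultures will grow poorly and need more volume harvested, but each has its own viable count as the denominator.

I will read all plates at the same time and report each flask's value, with the median and range per condition, as the frequency of mutants able to grow at twice the MIC. Flasks may differ widely because an early mutation leaves many descendants, and that spread reflects real differences in their contents.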